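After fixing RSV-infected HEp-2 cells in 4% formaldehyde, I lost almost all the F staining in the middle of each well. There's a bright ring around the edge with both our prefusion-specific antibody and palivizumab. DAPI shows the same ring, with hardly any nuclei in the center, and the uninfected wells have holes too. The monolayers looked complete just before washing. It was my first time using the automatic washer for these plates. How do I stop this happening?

The washer is almost certainly stripping the cells off. DAPI is missing along with F, and uninfected wells are affected too, so your antibodies and the infection are not the cause. Most likely the dispense jet hits the center too hard, or the aspiration pins come too close to the monolayer. Drying after complete aspiration can add to the damage.

For the next plate, fix before any machine washing. Gently remove the medium by hand and add formaldehyde down the wall, or add an equal volume of 8% formaldehyde directly to the medium. Leave it for 15 to 20 minutes at room temperature. Keep your established fixation conditions if they already work with the prefusion antibody. Any washes before fixation should use warm PBS with calcium and magnesium, since syncytia lift particularly easily.

Then make a separate cell program, because the washer is probably set up for ELISAs. Select the correct plate type, use the slowest dispense rate, and aim at the wall. Move aspiration to the edge, slow it down, and raise the pins to leave about 30 to 50 µL in a 96-well plate. Turn off bottom washing, crosswise aspiration and shaking. Three or four washes of 200 µL should compensate for the residual volume, but remove the excess by hand before adding antibody so that you don't dilute it.

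Test this on a spare uninfected plate, washing some columns by hand and looking under the microscope after fixation and each wash. If the washer allows it, run dispensing and aspiration separately to see which makes the holes. Small, sharp holes or scratches suggest pin contact, while broad bare patches suggest the jet.

If hand-washed wells also peel, seed fewer cells so they aren't overgrown at fixation, and try collagen or poly-D-lysine coating. If only the washer causes loss, use a multichannel pipette for these plates. Repeat the damaged experiment, since the surviving rim won't give representative counts.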